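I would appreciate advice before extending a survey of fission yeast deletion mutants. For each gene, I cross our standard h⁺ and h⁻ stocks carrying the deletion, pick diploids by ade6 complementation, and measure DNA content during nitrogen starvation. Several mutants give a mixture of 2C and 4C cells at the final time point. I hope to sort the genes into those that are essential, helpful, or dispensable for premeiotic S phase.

Remake the diploids before classifying anything. Adenine selection leaves you with some cells that express one mating type and look blocked, and others that mate and look replicated. Continued mat1 switching is the suspected reason.

Move each deletion into two nonswitching parents, mat1-P H1Δ17 and mat1-M H1Δ17, with natMX linked to the first allele and hphMX to the second. Mark the deletion with a third cassette. Mate the pair, select on nourseothricin plus hygromycin, and starve cultures grown from fresh colonies. Base your categories on these profiles, alongside an identically built wild type.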